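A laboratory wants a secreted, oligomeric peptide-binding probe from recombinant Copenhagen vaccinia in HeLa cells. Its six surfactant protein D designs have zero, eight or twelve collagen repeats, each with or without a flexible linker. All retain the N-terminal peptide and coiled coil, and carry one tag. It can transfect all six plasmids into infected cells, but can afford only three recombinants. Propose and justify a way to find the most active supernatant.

Model answer: One might fear that designs lacking collagen cannot oligomerise, but the retained peptide and coiled coil support assembly without it.

The real difficulty is that the affordable test and the intended process express the gene from different templates. Activity per volume reflects both how good a protein is and how much is present. Even a perfect measurement of the first cannot establish the second under new conditions.

Simply building the top three could therefore fill every place with collagen-containing designs that disappoint together. Twelve-repeat fusions can excel from plasmids but express poorly from the genome, leaving a collagen-free, linker-bearing fusion well ahead. This has no established explanation, and remains a plausible risk rather than a certainty for a new probe or for eight repeats.

The laboratory should screen all six and save the supernatants. It should give one place to the best collagen-containing design, one to the best collagen-free design regardless of overall rank, and one to another active, structurally different candidate. After building these together, it should compare sequence-verified, titred stocks at identical multiplicity and harvest time, assaying the saved material alongside. Each supernatant is scored by the dilution giving a set signal below saturation, and the recombinant with the best score across repeated infections is chosen.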